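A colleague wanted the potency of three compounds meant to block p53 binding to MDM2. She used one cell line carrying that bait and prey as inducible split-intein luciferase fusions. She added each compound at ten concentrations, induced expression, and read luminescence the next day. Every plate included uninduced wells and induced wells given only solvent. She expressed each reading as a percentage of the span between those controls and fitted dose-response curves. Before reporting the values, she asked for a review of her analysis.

Her analysis is appropriate. The reason to pause over this assay is that rankings of different protein pairs can be distorted by expression. Background can rise less than proportionally with the product of the bait and prey signals measured with tag-only partners, so dividing by that product penalizes abundant pairs. Such a screen needs a background line fitted to dozens of non-interacting pairs.

Here, however, every well contains the same bait and prey in the same cell line. There are no differently expressed pairs to put on a common footing, and her two controls already set the scale. She should finish as she began.

1. On each plate, average the uninduced wells to get U and the induced, solvent-only wells to get V. Confirm that the gap between them is large compared with the scatter among replicates, because every result depends on that gap.
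2. Convert each reading S to percent remaining signal, 100 × (S − U)/(V − U), using controls from its own plate.
3. Plot those percentages against log concentration and fit a four-parameter logistic curve for each compound.
4. Check that the concentrations cover both plateaus, and take the midpoint concentration as the IC50. If a curve never levels off, extend the range or report a bound.
5. Check viability and run a luciferase control that does not depend on this interaction at the same doses. A compound that harms cells, reduces expression, or inhibits the enzyme can dim a well without affecting binding.
6. Repeat on separate days and report each IC50 with its uncertainty.

Adding the compounds before induction was also sensible, since splicing is irreversible and an inhibitor cannot undo reporter that has already formed. A panel of unrelated protein pairs would add nothing to these potency estimates, and her normalization can stand.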